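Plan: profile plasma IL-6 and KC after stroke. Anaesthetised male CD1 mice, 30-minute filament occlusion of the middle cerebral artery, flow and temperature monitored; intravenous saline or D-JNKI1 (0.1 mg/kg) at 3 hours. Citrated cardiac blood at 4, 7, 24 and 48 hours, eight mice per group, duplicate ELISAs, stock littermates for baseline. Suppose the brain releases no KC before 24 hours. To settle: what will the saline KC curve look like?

Let's start with what the ELISA sees: KC in plasma, whichever tissue made it. Endothelium, macrophages, liver and lung can all produce KC within hours of injury, so removing the brain's contribution doesn't give us a flat line.

Now imagine we do the whole operation but never block the artery. We still anaesthetise the mouse, open its neck, and dissect and tie vessels. Could that give enough KC to matter? Resting levels are low, and surgical trauma can raise them roughly severalfold or more within a few hours, just when we take our first samples. Our stock littermates have had none of this, so that entire rise would look like an effect of stroke. Saline mice control for the drug, but cannot separate ischaemia from surgery.

Next we add the occlusion back. An ischaemic brain can signal to peripheral organs through nerves and circulating mediators, prompting them to make KC without releasing any itself. Even an excess over sham would therefore show a response to stroke without establishing a brain source. Citrate dilution, by comparison, lowers readings only modestly and equally if we keep the ratio fixed, so it won't hide the rise.

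We should draw the saline curve well above baseline at 4 hours, probably our highest measured point, with the true peak possibly earlier. KC clears quickly as the acute stimulus fades, so we expect it to be still raised but falling at 7 hours, and much nearer baseline at 24 and 48 hours. Late brain release might add a shoulder, though it needn't show in plasma. To interpret that early peak, we need saline-injected shams at each time, with matched anaesthesia and neck surgery, and ideally D-JNKI1 shams too. Otherwise, a drug effect on wound inflammation could be mistaken for an effect on the stroke.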